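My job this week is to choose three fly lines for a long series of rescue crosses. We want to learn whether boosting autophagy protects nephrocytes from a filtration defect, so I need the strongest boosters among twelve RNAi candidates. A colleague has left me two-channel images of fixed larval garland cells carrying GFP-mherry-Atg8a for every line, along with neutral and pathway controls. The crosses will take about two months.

Most people would sort the lines by red puncta and take the top three. If I did that, I could spend two months trying to rescue flies with autophagy blockers. In garland cells, a stalled pathway lets the reporter pile up, whereas a busy one apparently removes it before large labeled vesicles can be seen. The mCherry that remains is no dependable guide.

My shortlist should therefore come from the lines with the faintest GFP. I'll draw around whole cells, using one selection rule throughout, and obtain their mean green intensity above background. Each larva's score will be its cell average divided by the mean of the neutral larvae. Then I'll order the lines from lowest to highest.

Reports from other groups are mixed, so I won't trust that order unless Tor RNAi lands low and Atg5 RNAi lands high in our hands. Changes in synthesis or cell size could also fool me. Before committing to the crosses, I'll check that my favorites leave plain GFP unchanged, regain signal with Atg5 co-knockdown, and show autophagic vesicles by electron microscopy.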